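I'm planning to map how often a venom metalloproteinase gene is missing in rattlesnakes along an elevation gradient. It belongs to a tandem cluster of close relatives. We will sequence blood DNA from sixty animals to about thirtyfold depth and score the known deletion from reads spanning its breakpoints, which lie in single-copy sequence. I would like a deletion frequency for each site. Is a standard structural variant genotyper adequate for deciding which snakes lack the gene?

Yes, a standard genotyper suits this design.

Absence becomes awkward in this family when it is inferred from shotgun mass spectrometry. An animal without the gene can still give peptides credited solely to that member, and one then has to weigh their signal against other samples instead of just counting two. Your evidence consists of DNA reads crossing breakpoints that map uniquely. No peptide is assigned at any stage, so that difficulty does not enter.

Align the reads, mark duplicates, and supply the known deletion to the genotyper. Apply your normal filters for mapping quality, depth and genotype quality. Snakes with good support for only the deletion junction are homozygous deleted, those with only intact boundaries are homozygous intact, and those with both are heterozygous. Leave poorly covered animals uncalled, and view a few alignments from each class as you would for any variant.

For each site, divide the number of deletion alleles by twice the number of snakes called, and plot those frequencies with confidence intervals against elevation.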